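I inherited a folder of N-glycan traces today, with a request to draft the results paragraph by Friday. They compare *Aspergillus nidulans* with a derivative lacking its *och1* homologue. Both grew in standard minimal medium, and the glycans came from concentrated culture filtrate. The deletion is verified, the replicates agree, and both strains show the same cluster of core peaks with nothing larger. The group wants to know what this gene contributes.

A quick paragraph saying "it contributes nothing" would confuse an enzyme that is unused with one that has no function. I have no sign that the parent made its product in these flasks. In *A. fumigatus*, Och1-dependent glycans appear in Sabouraud broth yet are undetectable in minimal medium. I don't know whether *A. nidulans* behaves likewise, so I need a pilot.

I'll regrow both strains in minimal medium, Sabouraud and another complex broth without yeast extract. To account for foreign glycans, I'll share each batch between strains and process sterile broth too. I'll also request a complemented strain with the gene under *gpdA* control.

Using total secreted protein, I'll search well beyond the Man9 standard for parental peaks that are missing from mutant and blank and return on complementation. Any candidates will need masses and mannosidase digests.

Should only the constitutive strain gain peaks, I'll have an active enzyme and a reason to try further media. Should nothing differ, I'll examine expression and redundancy. Friday's draft can say only that no difference was detected in minimal medium.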